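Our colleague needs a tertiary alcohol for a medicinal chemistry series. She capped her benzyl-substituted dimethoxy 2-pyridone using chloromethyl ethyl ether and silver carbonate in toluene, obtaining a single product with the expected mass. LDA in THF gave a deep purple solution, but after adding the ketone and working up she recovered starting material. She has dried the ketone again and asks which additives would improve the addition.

A single product from silver carbonate and a chloromethyl ether suggests N-alkylation, despite the textbook preference for oxygen. That isomer can form a purple anion without adding to ketones, so additives are premature. She should locate the cap's ring-bound methylene carbon: 71–78 ppm indicates nitrogen, and about 91 ppm indicates oxygen. If it is on nitrogen, she should repeat the protection with DIPEA in DMF, avoiding silver and less polar solvents. Roughly four parts O-ether to one is plausible, though evidence is limited and her crude NMR must decide.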